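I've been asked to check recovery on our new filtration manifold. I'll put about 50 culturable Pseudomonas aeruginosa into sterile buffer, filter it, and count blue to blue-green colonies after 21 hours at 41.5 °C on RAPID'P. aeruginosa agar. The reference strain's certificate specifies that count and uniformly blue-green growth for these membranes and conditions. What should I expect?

Counting by one expected trait gives me pause, because any real case without it gets dropped. Screening engineered cells for extra CRY1 clock protein loses working clones that way, since some contain less.

With effluent on this agar, the danger is real. Most true colonies are brown-tinged and most purely blue or green ones are other organisms. There I would include brown and restreak, shedding about a quarter of the picks but almost no P. aeruginosa.

That problem needs true colonies of another colour, or other species to imitate them. My buffer will contain one strain, known to be blue-green under exactly these conditions, so I have neither. A sound manifold should give about 50 colonies. I'll count the blue-green ones as usual and compare the total with the certificate.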